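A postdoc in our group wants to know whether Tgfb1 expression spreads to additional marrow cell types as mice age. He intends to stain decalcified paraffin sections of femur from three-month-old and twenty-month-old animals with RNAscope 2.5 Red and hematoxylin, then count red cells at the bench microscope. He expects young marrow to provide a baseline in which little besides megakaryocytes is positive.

Score both ages through a TRITC/Cy3 filter, against matched dapB sections imaged at identical settings. The red product is fluorescent, and marrow in which Tgfb1 seems nearly limited to megakaryocytes by brightfield shows signal in most cells by fluorescence. His baseline could therefore be full of overlooked positives, and stronger expression in those cells could be mistaken for spread to new ones.

He can use the slides as stained. Each field needs a brightfield picture for cell identity and a widefield fluorescence picture exposed for weak dots, plus a shorter exposure if megakaryocytes saturate. Diffuse glow, or signal shared with the green channel, is suspect because bone and erythrocytes autofluoresce.

A sensible first approach is to count fluorescent dots within brightfield outlines, using a cutoff that admits fewer than 1% of dapB cells. Cells below it are "not detected" only where a positive-control probe verifies RNA preservation.

The plan should go forward with this change, comparing the ages separately for proportion positive and signal strength.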